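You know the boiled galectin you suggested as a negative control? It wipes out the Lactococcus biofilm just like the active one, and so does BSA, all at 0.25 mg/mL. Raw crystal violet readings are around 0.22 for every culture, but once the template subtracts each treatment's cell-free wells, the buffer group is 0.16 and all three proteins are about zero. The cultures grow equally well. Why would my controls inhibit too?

Your proteins probably aren't inhibiting anything, because the whole effect comes from the subtraction. Your numbers imply a buffer blank of about 0.06 and protein blanks of about 0.22. Protein can coat the plastic and bind crystal violet, whether or not it's active.

The biofilm may therefore be unchanged, with protein depositing more heavily in empty wells than under cells. Alternatively, a protein coat could really block attachment, as BSA often does, although identical raw readings would then be quite a coincidence.

Change the template to subtract the buffer blank from every culture, giving about 0.16 throughout. Report no detectable change in staining, and show each protein's background separately.

On the next plate, I'd do the following:

1. Repeat the cell-free wells with fresh, sterile solutions, and check that the template references the right wells. A blank of 0.22 could be simple adsorption, but look for precipitate and streak the old stocks for contamination.
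2. Examine rinsed wells under the microscope before staining. Similar coverage with buffer and protein is the quickest sign of a blanking artefact.
3. Scrape parallel unstained wells, vortex thoroughly and count colonies, which avoids the dye altogether.
4. Titrate all three proteins from 0.25 down to about 0.01 mg/mL, with matched cell-free wells, to find a dose with little background.

Your biofilm signal is also small, so try tissue-culture-treated plates or 48 hours of growth. If the blanks stay high, use counts as your readout. Should a galectin-specific effect emerge, test whether thiodigalactoside blocks it, since Lactococcus may ferment lactose.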